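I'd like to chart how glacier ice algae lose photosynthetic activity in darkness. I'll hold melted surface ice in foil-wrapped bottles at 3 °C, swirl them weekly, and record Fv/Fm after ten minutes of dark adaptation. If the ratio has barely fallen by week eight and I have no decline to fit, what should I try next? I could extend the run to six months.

Your chart would follow one component's condition, whereas your question concerns the whole working process. Components can keep signalling after the process stops, making function seem to last longer than it does. At nerve terminals, two fusion proteins still give a proximity signal after cutting a third has blocked transmitter release, probably because the two remain paired.

Here the lingering signal comes from photosystem II, and the counterpart of release is sustained electron flow. A longer run could simply lengthen a misleading plateau.

In dark-held ice algae, transport can fall within three weeks while Fv/Fm holds or rises. Months later, the ratio can be a respectable 0.5 with transport undetectable. Run rapid light curves weekly from day zero, using a range that saturates fresh cells. At each irradiance E, calculate relative transport as 0.5 × E × (Fm′ − F)/Fm′, and chart the fitted maximum. Dates with only Fv/Fm establish persistent variable fluorescence and cannot be scored as active.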